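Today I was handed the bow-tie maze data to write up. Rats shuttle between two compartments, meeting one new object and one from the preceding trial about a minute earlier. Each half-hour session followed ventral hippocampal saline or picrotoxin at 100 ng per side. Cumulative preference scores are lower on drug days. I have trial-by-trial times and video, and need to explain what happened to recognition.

My first suspects are seizure activity and poor sampling. Like the "subconvulsive" 150 ng, this dose can leave most rats shaking and reduce exploration without any aversive stress. I'll score shakes, twitches, wild running and convulsions per trial, and compare first-encounter exploration between treatments. Unless impairment remains without those problems, I'll report confounded novelty preference. I'll also request muscimol controls, since the dorsal hippocampus can matter even at one minute. Labs differ here, so whoever continues this should verify both effects in our maze.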